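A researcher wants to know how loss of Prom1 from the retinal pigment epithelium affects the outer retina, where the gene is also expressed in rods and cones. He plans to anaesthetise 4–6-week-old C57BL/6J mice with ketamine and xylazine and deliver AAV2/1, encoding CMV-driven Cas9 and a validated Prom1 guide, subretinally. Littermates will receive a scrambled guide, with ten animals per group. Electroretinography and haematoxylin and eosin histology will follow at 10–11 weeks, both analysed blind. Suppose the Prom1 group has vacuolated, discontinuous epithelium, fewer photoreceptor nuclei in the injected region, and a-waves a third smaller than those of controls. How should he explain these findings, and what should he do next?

Because rods and cones need Prom1 to build their outer segment discs, the first thing to consider is whether he has edited them directly. A subretinal bleb bathes both layers, and CMV is not specific to the epithelium, so selectivity rests on the capsid. The use of AAV2/1 to target pigment epithelium relies on subretinal delivery to a mature, intact rodent retina, where it strongly favours that layer. Neonatal or already degenerating retina might behave differently, but his 4–6-week-old wild-type mice have differentiated photoreceptors and intact barriers, so they meet those conditions.

Some photoreceptors may still be transduced. However, to remove a third of the whole-retina a-wave directly, he would need to disrupt both alleles in a large proportion of those within the bleb, well beyond the sparse transduction expected. Direct photoreceptor editing would also explain the discontinuous epithelium less readily.

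You might also wonder about detachment injury or toxicity from CMV-driven Cas9, since both can damage the epithelium. The scrambled-guide littermates receive the same surgery, capsid and nuclease, so at matched doses these do not account for the difference between groups.

He should interpret the findings as most likely showing that Prom1 is needed to maintain the pigment epithelium, with photoreceptors dying secondarily as they lose outer segment clearance, retinoid recycling and metabolic support. The smaller a-waves fit that loss of cells and function. Next, he should document Prom1 loss in the epithelium and its preservation in surviving photoreceptors, using in situ hybridisation or sequencing of the separated tissues, and reproduce the phenotype with a second guide. Earlier time points, with junctional staining of epithelial flat mounts and markers of phagocytosis, autophagy and cell death, would then show how the epithelium fails and whether this precedes photoreceptor loss, as expected.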